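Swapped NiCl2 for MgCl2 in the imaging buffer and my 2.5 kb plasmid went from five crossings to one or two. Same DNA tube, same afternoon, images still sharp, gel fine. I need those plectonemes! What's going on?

Your plasmid is almost certainly still supercoiled, and the change is in how it sits on the mica. Nickel binds DNA strongly and traps something close to a flattened version of its solution shape. Magnesium holds it loosely enough to rearrange on the surface, where repulsion between strands opens the plectonemes and more of the supercoiling is taken up as twist. That fits sharp images and a normal gel.

The simplest fix is to go back to your original nickel buffer on freshly cleaved mica. Typical conditions are 1 to 3 mM NiCl2 in 10 to 20 mM HEPES at about pH 7.4. Have nickel present as the DNA lands, because adding it later may only pin down the open shapes. Deposit the two conditions side by side and count crossings on 30 to 50 molecules each. A return to about five in nickel settles it.

If you need to avoid nickel, use poly-L-ornithine or APS mica, both of which trap DNA quickly and tolerate added salt. Depositing in about 50 to 100 mM NaCl, or 10 mM MgCl2, then helps keep the plectonemes tightly wound. Avoid adding that much NaCl on bare mica with magnesium, as it weakens adhesion.

Keep the surface and buffer identical across any samples you compare, since crossing counts depend on both.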